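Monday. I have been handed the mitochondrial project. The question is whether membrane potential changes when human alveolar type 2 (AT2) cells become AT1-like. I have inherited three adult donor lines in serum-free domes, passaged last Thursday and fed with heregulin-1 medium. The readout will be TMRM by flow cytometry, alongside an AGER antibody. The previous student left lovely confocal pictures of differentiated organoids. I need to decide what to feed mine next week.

The obvious move is to copy the imaging recipe, dropping CHIR99021 and growth factors and adding a LATS inhibitor. But those pictures never required dissociation. Adult organoids treated that way can become dense and vacuolated, and forcing them apart could depolarise mitochondria. I might call that differentiation.

AGER comes up with LATS inhibition even when nothing is withdrawn, so my medium stays complete. From about day ten I will include TRULI, tentatively at 10 µM, for seven days, feeding on Monday, Wednesday and Friday. I must still budget thirty minutes for TrypLE at 37°C, with pipetting and a microscope check every four. Once the cells are mostly single, I will quench cold, spin, and rewarm before loading TMRM.

AT2 cells will persist, so I need the AGER gate, and I should describe its contents as mostly transitional. I have no firm viability figures or validation for this readout. Extra domes will tell me the live AGER-positive singlet yield, whether staining matches intact organoids, and whether an uncoupler clearly lowers the signal.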